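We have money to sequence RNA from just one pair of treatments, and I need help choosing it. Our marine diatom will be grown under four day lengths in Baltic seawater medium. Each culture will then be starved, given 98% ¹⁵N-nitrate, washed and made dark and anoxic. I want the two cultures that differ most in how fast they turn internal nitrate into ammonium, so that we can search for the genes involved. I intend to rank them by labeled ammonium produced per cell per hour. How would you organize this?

Measure what fraction of each culture's stored nitrate is ¹⁵N at time zero, and divide its labeled ammonium rate by that fraction before ranking anything. A starved and reloaded marine diatom can hold a store that is only about half labeled. Your raw rates reflect both conversion and labeling, so they run low, and any difference in labeling among cultures could send the wrong pair for sequencing.

From each loading, collect three samples washed with nitrate-free NaCl solution of the same salinity. Pellet them and store them at -20°C. Obtain ¹⁵N-nitrate by the cadmium/sulfamic acid assay, including a standard of known enrichment, and total nitrate by NOx analyzer. The first divided by the second is f.

Next, sample triplicate incubations for stored nitrate and products, checking that the store does not refill so that f can be treated as fixed. Expect the products, each divided by f, to add up to nearly the nitrate lost.

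Freeze material for RNA from all four cultures, then sequence the two with the highest and lowest corrected ammonium rates.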